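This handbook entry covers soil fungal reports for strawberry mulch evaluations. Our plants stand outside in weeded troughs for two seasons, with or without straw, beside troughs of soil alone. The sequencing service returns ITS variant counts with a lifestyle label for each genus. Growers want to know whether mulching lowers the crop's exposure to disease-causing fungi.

The customary comparison of summed pathogen reads can mislead, because one parasite of overlooked moss may supply the difference. Weeding leaves moss behind, and absence from soil-only troughs establishes no host.

1. Divide each variant's change in mean share by the total pathogen change, to locate the drivers.
2. Look up their hosts, because lifestyle labels cover all plants.
3. Recalculate without those drivers, to reveal what depends on them.
4. Credit the mulch only if plausible strawberry pathogens decline, since other plants' specialists say little about the crop.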